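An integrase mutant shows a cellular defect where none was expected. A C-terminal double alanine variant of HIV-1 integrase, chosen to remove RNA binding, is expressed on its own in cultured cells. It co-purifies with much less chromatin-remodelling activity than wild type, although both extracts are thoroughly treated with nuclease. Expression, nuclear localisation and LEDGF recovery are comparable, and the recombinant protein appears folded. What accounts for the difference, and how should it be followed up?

Most likely, the alanines have also weakened binding to INI1/SMARCB1, a core subunit of the SWI/SNF remodeller. Its acidic Rpt1 domain needs the same integrase residues as RNA, and both K264A/K266A and R269A/K273A impair the two interactions in the isolated C-terminal domain. Less INI1 would mean less associated SWI/SNF, though this needs confirming for your full-length variant. Persistence after nuclease argues against an RNA bridge. Normal LEDGF recovery does not clear the mutant, because LEDGF binds mainly the catalytic core, and a surface change need not disturb folding.

The next possibility is a lost modification. K264, K266 and K273 are acetylated by p300, so replacing any of them could prevent recruitment through a bromodomain, which several remodelling complexes contain. Less likely, wild type retains short stretches of protected RNA or nucleosomal DNA that survive digestion and carry the remodeller along.

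Start by blotting bait-matched eluates for INI1 and the SWI/SNF ATPase BRG1, along with SNF2H, CHD4 and histone H3. I'd expect INI1 and BRG1 to fall together. Use quantitative mass spectrometry if none stands out. Less ATPase indicates a recruitment defect, while histones enriched with wild type suggest chromatin bridging. If subunit recovery is equal, look for a missing cofactor or altered stimulation of activity.

The most informative follow-up is a pull-down of His-SUMO-INI1 residues 183 to 304, or the purified complex, with nucleic-acid-free recombinant proteins, at about 150 and 300 mM salt. If bacterially expressed wild type binds better than the mutant, that supports direct contact without acetylation, and competition by TAR RNA at about 100 mM salt would suggest overlapping surfaces. If they behave alike, repeat with the complex after p300 treatment and compare lysine-to-arginine variants in cells, which retain charge but cannot be acetylated. If binding appears only with added RNA or nucleosomes, bridging is the explanation.

Finally, test the single substitutions and a second RNA-binding mutant against both TAR and INI1 to see whether the two functions separate, which they may not. A variant that loses both cannot assign a phenotype to RNA alone, and a partner lost with it should not be called RNA-dependent without a matching RNase effect on wild type.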